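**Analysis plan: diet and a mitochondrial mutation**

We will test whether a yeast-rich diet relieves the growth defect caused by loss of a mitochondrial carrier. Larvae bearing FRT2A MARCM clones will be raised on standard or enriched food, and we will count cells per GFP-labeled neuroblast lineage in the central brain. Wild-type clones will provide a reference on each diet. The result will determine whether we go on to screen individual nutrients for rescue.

**Genotyping.** The primary analysis will include only clones shown to be mutant independently of GAL4. Central brain neuroblasts can shut down an intact tub-GAL80 and transmit that state, yielding green heterozygous lineages that grow normally. Richer food can make this more common, so averaging all green lineages could suggest dietary rescue where none exists.

The GAL80 arm will therefore carry a ubiquitously expressed red marker distal to the FRT. One scorer will record its presence in cropped neuroblast images that conceal lineage size. Only marker-negative clones will qualify. We will report failures for each diet, and normal growth will never be grounds for exclusion.

**Stocks and rearing.** All groups will share one GAL80 insertion, a single GAL4 copy, genetic background, temperature, and developmental age. A second GAL4 copy would increase false labeling.

**Background.** For each genotype on each food, we will count neuroblast clones per lobe in siblings given no heat shock, entering empty lobes as zeros. Heat-shocked larvae without FLP will help separate silencing from real recombination caused by leaky FLP. False clones may amount to something like a fifth of those labeled, but rates vary too much to borrow a figure. Wing discs and optic lobes will not serve as controls because their background is much lower.

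**Unverifiable samples.** Where the marker cannot be read, we will estimate the false fraction separately for each diet as f ≈ b/m, with b the background and m the induced clones per lobe. Mutant lineage size is then approximately (observed mean − f × control mean)/(1 − f). This assumes that heterozygotes grow normally and that induction does not alter background. We will bootstrap over brains and show this sensitivity analysis beside the raw means.

**Decision.** The nutrient screen will proceed only if enriched food improves verified mutant lineages relative to controls on the same food.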